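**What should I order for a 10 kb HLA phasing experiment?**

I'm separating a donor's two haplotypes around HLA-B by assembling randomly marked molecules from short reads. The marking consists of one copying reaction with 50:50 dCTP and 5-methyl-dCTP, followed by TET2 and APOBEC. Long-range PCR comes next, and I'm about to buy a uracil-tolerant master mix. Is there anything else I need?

Most people would reach for that master mix, but its ordinary dNTPs may produce little or nothing from 10 kb converted templates. Order extra 5-methyl-dCTP, because including it in this PCR too can turn a failed reaction into a productive one. It base-pairs like C, leaving your marking intact.

Buy a compatible uracil-tolerant, long-range enzyme with separate nucleotides. Try dCTP and 5-methyl-dCTP at 100 µM apiece, with dATP, dGTP and dTTP at 200 µM apiece. This isn't validated across polymerases, so first compare full-length bands with and without the additive.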